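A measurement along one axis gives the same answer for everything that lands at the same point on it.

Microbiologists count plasmids, the extra DNA molecules in bacteria, as bands on a gel. A large circular plasmid stays in the loading well until an enzyme opens it. It can then settle on the band of a similarly sized linear plasmid, and two are counted as one.

Structural biologists estimate a protein's size from its passage through a column. Because shape and dissociation also affect the timing, a six-part assembly can emerge where a published four-part structure should, and seem to confirm it. In both cases, position is taken for identity.

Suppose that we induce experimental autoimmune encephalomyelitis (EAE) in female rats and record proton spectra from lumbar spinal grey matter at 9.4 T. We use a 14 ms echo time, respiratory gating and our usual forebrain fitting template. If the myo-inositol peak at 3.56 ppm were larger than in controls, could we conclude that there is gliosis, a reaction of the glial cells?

This plan also names a substance by its position, using a convention from elsewhere. Anything sharing that position gets credited to the expected occupant. Frequency here replaces distance down the gel, and the forebrain template supplies the expectation, as the published structure did. The unlisted occupant is glycine, a spinal neurotransmitter, so myo-inositol could be overestimated.

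We could not conclude gliosis. In mouse lumbar cord, glycine appears to dominate this peak and is the likelier source of its rise in EAE. In rats that is a suspicion to check. Include both compounds in the basis set, the model spectra used for fitting, and fit out to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance. Refit without glycine: if it matters, the mismatch at 3.45–3.65 ppm should grow. Myo-inositol may prove unmeasurable, so stain the tissue for astrocytes and microglia before claiming gliosis.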